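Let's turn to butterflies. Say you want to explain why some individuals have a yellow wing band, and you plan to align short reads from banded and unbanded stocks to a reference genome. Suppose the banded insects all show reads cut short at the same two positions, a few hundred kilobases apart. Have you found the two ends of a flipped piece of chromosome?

You have found two candidates. At the KIT locus in cattle, one segment missing from the reference can produce clipped reads both where it belongs and at a distant, intact site. Both signals follow the trait, so inheritance cannot establish location. In butterflies that behaviour is untested, and you should presume neither answer.

Get long reads across both positions from banded and unbanded homozygotes. A carrier matching the reference from flank to flank is intact there. Add any recovered allele to the reference, remap and revisit both clusters. Call the inversion only when those long reads show its reversed junctions.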